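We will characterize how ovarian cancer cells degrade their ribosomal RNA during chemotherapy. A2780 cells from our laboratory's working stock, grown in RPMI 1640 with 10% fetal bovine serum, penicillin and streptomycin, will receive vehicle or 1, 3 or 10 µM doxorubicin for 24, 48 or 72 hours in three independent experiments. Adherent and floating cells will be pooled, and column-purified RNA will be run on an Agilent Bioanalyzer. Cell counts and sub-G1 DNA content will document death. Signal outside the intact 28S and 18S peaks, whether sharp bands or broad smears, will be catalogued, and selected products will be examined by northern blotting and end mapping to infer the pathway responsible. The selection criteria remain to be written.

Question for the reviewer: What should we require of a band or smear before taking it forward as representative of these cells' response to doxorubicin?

The proposal treats signal outside the 28S and 18S peaks as degraded human rRNA, but the Bioanalyzer reports only size and amount. The cells come from a working stock with no stated mycoplasma test, and penicillin and streptomycin would not reliably exclude that organism. Its 23S and 16S rRNAs, about 2,900 and 1,500 nucleotides long, would run just where large cleavage products are expected.

The possible contribution is appreciable. A human cell holds several million ribosomes, and a few hundred attached mycoplasmas with several hundred ribosomes each would add a few percent. If dying cells lose 80 to 90% of their RNA while the bacteria persist, that share could exceed a tenth. Foreign bands could then strengthen with dose and time, track sub-G1 content and recur in all three experiments, which share one stock. Mycoplasma nucleases could also cut host RNA, so even a human sequence would not fully settle the matter. I cannot say the stock is infected, only that the design could mistake infection for a response.

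Other outside sources concern me less. Serum RNA is mostly short and is largely discarded with the medium, leaving little beside the roughly 10 µg from a million cells. Column purification should remove most doxorubicin, and pooling floating cells avoids losing the responding population.

Smears carry a further risk, because damaged cells may release nucleases that act during extraction. Intact vehicle RNA excludes generally poor technique, but not damage confined to treated lysates. Yet random cleavage within cells also gives a smear, so sharpness should not be a requirement.

I would take forward a band or smear that exceeds matched vehicle in all three experiments and hybridizes to human-specific rRNA probes, subject to two conditions. Most importantly, it must appear in cells shown to be free of mycoplasma. In addition, an intact foreign transcript added at lysis should survive extraction from the same samples. I would be reasonably confident that such a product belongs to these cells' response to doxorubicin and merits end mapping.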